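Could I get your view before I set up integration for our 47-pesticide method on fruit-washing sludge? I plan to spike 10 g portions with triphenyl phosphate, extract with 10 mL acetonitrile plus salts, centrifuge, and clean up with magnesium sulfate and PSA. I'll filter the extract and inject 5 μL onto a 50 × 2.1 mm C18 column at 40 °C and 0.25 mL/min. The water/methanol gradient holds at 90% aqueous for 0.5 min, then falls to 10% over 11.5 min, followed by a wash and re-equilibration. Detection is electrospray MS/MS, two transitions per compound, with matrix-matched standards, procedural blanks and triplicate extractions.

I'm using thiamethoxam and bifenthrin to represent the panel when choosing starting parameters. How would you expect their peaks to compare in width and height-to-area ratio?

A gradient gives similar peak widths when compounds first collect in a narrow band at the column head, and that depends on the solvent they arrive in. Your extract is essentially acetonitrile, and I don't see a dilution or solvent exchange before it meets 90% water. The column holds roughly 100 µL of liquid, so 5 µL is about 5% of that, a substantial plug of strong solvent.

Bifenthrin shouldn't mind. It's so hydrophobic that it will stick as soon as the plug mixes with a little water, then elute near the end of the gradient or in the wash as a compact peak. Thiamethoxam is polar and only modestly retained, so some will travel with the acetonitrile and smear down the column before the gradient starts.

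So I'd expect thiamethoxam to be broader, probably fronting or even split, with a lower height-to-area ratio than bifenthrin. How much broader depends on mixing ahead of the column. Its area may be largely preserved, but settings tuned to bifenthrin could clip it or count it as two peaks. Matrix-matched standards will share the distortion without restoring the lost height.

Before fixing the integration, I'd compare 5 µL with 1–2 µL, or with extract diluted about fourfold in water, checking that bifenthrin stays dissolved. If thiamethoxam sharpens, adopt that injection, and otherwise give the early peaks their own width settings.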